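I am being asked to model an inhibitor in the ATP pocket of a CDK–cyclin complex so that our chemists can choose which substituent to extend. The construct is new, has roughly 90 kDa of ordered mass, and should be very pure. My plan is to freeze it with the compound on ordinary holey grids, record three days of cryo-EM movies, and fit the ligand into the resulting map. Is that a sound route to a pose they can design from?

A cryo-EM map is assembled from projections, each supplying one slice of Fourier space. If nearly all particles face the same way, gaps remain and the density smears, which could make me misplace the very substituent our chemists care about. Purity and handsome 2D classes won't exclude that.

Truncated CDK11B–cyclin L2–SAP30BP can show extreme bias of this kind. My construct may differ, so I will take at least 500 movies through live 2D classification and 3D refinement first.

If coverage is poor, I will freeze one batch with and without 200 µM of the 21-residue "cryo-peptide" published for CDK11B, making at least two grids of each. With about 500 movies per grid in similar ice, I can compare angular distributions and directional Fourier shell correlation at equal particle numbers. The control matters because the peptide's contribution isn't established, and detergent, support films or tilting are equally reasonable. I would also check whether unexplained density could be peptide.

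I will hold the three-day run until a preparation shows adequate coverage.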